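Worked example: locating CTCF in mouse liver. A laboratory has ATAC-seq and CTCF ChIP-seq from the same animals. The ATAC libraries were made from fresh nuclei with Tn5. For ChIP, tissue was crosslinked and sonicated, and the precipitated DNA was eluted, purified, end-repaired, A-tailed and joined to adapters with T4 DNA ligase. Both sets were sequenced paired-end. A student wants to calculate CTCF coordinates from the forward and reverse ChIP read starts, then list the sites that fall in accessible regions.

The standard approach shifts the two strands toward each other, and it becomes unreliable when on-bead tagmentation has placed both strands' ends on both sides of a site. Here, however, the ChIP adapters were ligated to sonicated ends, which still flank the crosslink. Tn5 touched only the separate accessibility libraries. The student should therefore proceed normally: measure the separation d between the strand lobes at strong, isolated motifs, shift forward ends right and reverse ends left by d/2, and smooth. The resulting summits can then be intersected with the accessible regions.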